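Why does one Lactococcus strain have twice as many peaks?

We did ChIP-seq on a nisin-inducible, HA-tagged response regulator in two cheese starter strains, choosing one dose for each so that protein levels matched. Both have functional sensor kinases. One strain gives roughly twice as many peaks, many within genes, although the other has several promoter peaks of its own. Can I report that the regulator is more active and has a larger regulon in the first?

Not yet. At equal abundance, phosphorylation can differ about fivefold and hide sites in either strain. Less phosphorylation can even produce more peaks.

Repeat ChIP-seq on both strains at a low dose giving clean peaks and at about four times that dose. Measure each phosphorylated fraction, shifted signal over total, on Phos-tag gels using cold, unboiled extracts. Count sites as shared when each strain passes identical thresholds at either dose. Read enrichment site by site against phosphorylation, separating promoter from non-promoter peaks. Labs report mixed results, so check your regulator's response in a kinase-deficient mutant.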